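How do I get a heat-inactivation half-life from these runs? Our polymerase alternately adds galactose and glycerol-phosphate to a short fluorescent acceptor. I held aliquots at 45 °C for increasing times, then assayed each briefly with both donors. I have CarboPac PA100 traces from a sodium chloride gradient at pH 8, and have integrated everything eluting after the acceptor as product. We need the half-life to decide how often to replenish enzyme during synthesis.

**Best answer:** Recheck the activities before fitting, because your half-life could come out too short. Galactose moves a short acceptor earlier and glycerol-phosphate moves it later, so even five complete repeats can leave it almost in place. Partly inactivated aliquots make shorter chains, which your integration may count as substrate.

Mix each quenched reaction with an equal volume of 2 M sucrose and run a 25% polyacrylamide gel. Include unreacted acceptor and unheated-enzyme, no-enzyme, no-acceptor and single-donor controls. Confirm that known short products separate from the acceptor. Image fluorescence, then stain with Alcian blue and silver. An acceptor-dependent ladder or smear distinct from the acceptor and single-transfer controls means that polymerase activity survived.

For numbers to fit, you can use HPLC with only the donor that the acceptor's end requires. Measure initial rates and plot their natural logarithms against heating time. If the plot is linear with slope −k, the half-life is 0.693/k. This describes one transfer activity only, so check it against the gel before setting your replenishment schedule.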